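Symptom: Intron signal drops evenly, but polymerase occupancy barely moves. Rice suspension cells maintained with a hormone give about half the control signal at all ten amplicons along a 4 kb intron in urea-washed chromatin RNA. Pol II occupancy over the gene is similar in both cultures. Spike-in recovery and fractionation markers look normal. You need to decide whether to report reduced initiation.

Possible cause: Splicing accelerated, but slowly degraded lariats on chromatin masked the slope with 3'-heavy signal. Such retention has only been inferred, so test it.

Remedy: Run the same amplicons on total RNA. Inspect the calibrated control first, since a declining profile implies degradation is quicker than elongation. In that case, a rising hormone/control total ratio indicates slower splicing.

Fit both fractions' ratios to S(x) = F[(L − x)/v + 1/ks + fx/kd], with position x, intron length L, initiation F, elongation v, splicing ks and lariat degradation kd. Hold f at 1 for total RNA. A fitted chromatin f clearly above zero supports retention.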